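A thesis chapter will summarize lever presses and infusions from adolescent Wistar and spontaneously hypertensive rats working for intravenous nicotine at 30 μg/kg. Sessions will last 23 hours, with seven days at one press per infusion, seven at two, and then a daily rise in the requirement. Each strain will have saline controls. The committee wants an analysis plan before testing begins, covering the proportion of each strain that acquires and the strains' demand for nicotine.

**Rationale.** Acquisition will be counted at two stages. In this preparation, some rats take considerable nicotine with no reliable lever preference at low requirements, then discriminate during escalation. Hypertensive rats pass early less often than Wistars, but including late discriminators narrows the gap until it is no longer clear. A single exclusion on day 14 would therefore shape the strain result and limit demand estimates to early discriminators.

**Advance decisions.** A cutoff for substantial intake and a window for scoring escalation will be recorded before testing, as neither has an established value. The saline limit described next will be the starting point for the cutoff, adjusted to our preparation.

**Early classification.** Days 12 to 14 will be scored. An early acquirer must average at least two active presses per inactive press. Its mean infusions must also exceed the upper 95% confidence limit of the saline control mean over those days.

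**Progression.** Early acquirers will enter escalation, as will rats with substantial intake that fail on lever preference alone. This decision matters most, because records from sessions that were never run cannot be recovered during analysis.

**Late classification.** Any rat in the second group that reaches 2:1 within the chosen window will be a late acquirer. Its data will be included in the demand analysis.

**Strain comparison.** For each strain, the early percentage will be 100 × early acquirers ÷ nicotine rats tested. The cumulative percentage will be 100 × (early + late acquirers) ÷ the same total. The Wistar-minus-hypertensive difference will be calculated for each. Equal differences will mean that the rule does not affect this comparison.

**Interpretation.** The percentages describe who acquires early and who qualifies with further testing. The second will not be treated as a correction, because retesting only failures can never lower it, and a gap that loses significance may persist. The chapter's main table will show both percentages beside low-requirement infusions and active presses for all rats, whatever their classification.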